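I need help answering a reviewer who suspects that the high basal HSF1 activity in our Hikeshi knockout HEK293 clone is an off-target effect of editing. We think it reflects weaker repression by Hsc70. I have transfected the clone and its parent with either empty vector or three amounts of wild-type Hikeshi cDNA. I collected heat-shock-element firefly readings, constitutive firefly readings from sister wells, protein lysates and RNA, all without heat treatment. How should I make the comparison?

Treat this as an ordinary genetic rescue. Trouble with this reporter arises when someone tries to compensate for missing Hikeshi by overexpressing untargeted Hsc70. That chaperone stays mainly in the cytoplasm and can increase luminescence, perhaps by stabilizing luciferase. You supplied the carrier itself, so the cells' own Hsc70 regains its route to the nucleus, and you have added no surplus chaperone. No redesign is needed.

1. Confirm Hikeshi expression by immunoblotting your lysates.
2. Divide each heat-shock-element reading by the corresponding constitutive reading, and set parental cells with empty vector to one.
3. Compare each Hikeshi dose with empty vector in the knockout, using independent transfections as replicates.
4. Measure DNAJB1 and HSPA1A in the RNA. Untransfected cells contribute to bulk RNA, so these changes may be smaller than the reporter change.

If light and transcripts move back toward parental levels, take the result at face value and tell the reviewer that Hikeshi loss accounts for the rescued activity. That outcome would also be consistent with your proposed role for Hsc70.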